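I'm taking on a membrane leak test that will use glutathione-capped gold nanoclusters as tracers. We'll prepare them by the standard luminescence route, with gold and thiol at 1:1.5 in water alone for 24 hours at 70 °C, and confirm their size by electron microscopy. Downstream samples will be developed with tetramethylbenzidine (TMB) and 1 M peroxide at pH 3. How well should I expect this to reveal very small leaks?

We'll be detecting the tracer through a property that its recipe was never meant to maximise. When a method moves between uses, it can go on making particles of the right dimensions while delivering only a fraction of the newly wanted function. Structural checks then give false reassurance.

In our case, microscopy tells me whether a cluster could fit through a defect, but catalytic rate determines whether I'll see it afterwards. In water alone the synthesis sits near pH 2, which is known to give poor peroxidase mimics. I therefore expect a needlessly high detection limit, with slightly leaky membranes passing as sound.

Raising the synthesis to pH 10 gives around 30 times the activity. Why is still open, but size and ligand content remain similar, which suits a tracer. For 20 mL at 2 mM gold, I'll add 280 µL of 1 M NaOH after the glutathione and verify the pH before turning on the heat. I'll make a little unadjusted material too, purify both, and run dilution series matched for gold to establish our actual detection limit. For those standards and the downstream samples, I'll keep the TMB step at pH 3 and read the initial slope at 652 nm against a cluster-free blank.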